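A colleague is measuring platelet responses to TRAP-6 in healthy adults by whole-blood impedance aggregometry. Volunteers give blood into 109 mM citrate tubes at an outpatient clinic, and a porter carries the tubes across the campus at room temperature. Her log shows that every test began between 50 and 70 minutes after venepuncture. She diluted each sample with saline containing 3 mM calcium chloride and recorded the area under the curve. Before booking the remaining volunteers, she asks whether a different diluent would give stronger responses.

Keep the saline with 3 mM calcium chloride and book the remaining volunteers. Citrate binds calcium, and returning some of it in the diluent increases aggregation in rested blood.

The choice would need revisiting if she were testing almost straight from the arm. About five minutes after a citrate draw, the TRAP response with added calcium is roughly a third below its rested value, while the plain-saline response is already full. Plain saline then appears to give more aggregation. Her log rules this out, because every sample was at least 50 minutes old, comfortably inside the preferred window of 30 to 120 minutes. Switching would be expected to lower her readings, particularly as TRAP responses in plain saline fade by about a tenth over the first hour.

She should continue as follows.

1. Note the time of each draw and each test, and keep to the present delay of about an hour.
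2. Prepare 154 mM NaCl (9.0 g/L) containing 3 mM CaCl₂, and warm it to 37 °C.
3. Combine 300 µL of this diluent with 300 µL of citrated blood in the test cell.
4. Incubate the mixture for three minutes at 37 °C.
5. Add 20 µL of 1 mM TRAP-6, which gives a final concentration of 32 µM.
6. Record for six minutes and report the area under the curve, together with the tube, diluent and delay.

Any cutoff she applies must have been validated for that same tube, diluent, agonist and interval. The evidence on diluents is limited and comes from healthy adults, so she should not assume that it covers people taking antiplatelet drugs if recruitment later widens. For the present volunteers, her procedure is sound, and the results already collected can stand.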